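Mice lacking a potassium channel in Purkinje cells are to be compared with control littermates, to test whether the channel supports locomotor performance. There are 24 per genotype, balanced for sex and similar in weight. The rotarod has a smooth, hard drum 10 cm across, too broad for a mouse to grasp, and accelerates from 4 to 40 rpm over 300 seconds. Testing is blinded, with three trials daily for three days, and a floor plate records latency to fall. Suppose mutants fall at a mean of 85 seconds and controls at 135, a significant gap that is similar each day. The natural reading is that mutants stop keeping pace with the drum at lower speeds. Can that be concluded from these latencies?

I'll convert the times to speeds first. The drum gains 0.12 rpm each second, so 85 seconds corresponds to about 14 rpm and 135 seconds to about 20 rpm. With a circumference of 31 cm, those are surface speeds of roughly 7.4 and 10.6 cm per second. Both means are far from the 300-second ceiling.

Now, what can a mouse do between failing to keep pace and hitting the plate? On a narrow, textured rod it could cling and ride around, so a latency gap might reflect grip. This drum is smooth, hard and too broad to grasp. A mouse that falls behind gets carried off the top and drops. A quarter turn takes about a second at these speeds, and the drop takes a fraction of one, so that delay cannot explain 50 seconds.

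Could mutants leave while still able to keep up? The plate would record a jump as a fall. But I'd expect startle or escape to cause very early exits, or a gap that shifts with habituation and learning. A mean of 85 seconds and a similar gap over three days fit that poorly, making it a strained explanation for the group difference.

Weight is similar, sex is balanced, littermates limit background differences, and blinding covers placement and handling. With 24 mice per genotype and nine trials each, a few accidental slips would barely move the means.

Speed and elapsed time rise together, so I can't tell whether mutants fall behind through poor coordination, poor balance or earlier fatigue. The proposed reading doesn't choose among those, though. Each is a way of failing to keep pace earlier on this ramp.

Staying on this drum requires walking with it, so I'd accept the conclusion that the mutants stop keeping pace at lower speeds under this protocol, at about 14 rpm against 20.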